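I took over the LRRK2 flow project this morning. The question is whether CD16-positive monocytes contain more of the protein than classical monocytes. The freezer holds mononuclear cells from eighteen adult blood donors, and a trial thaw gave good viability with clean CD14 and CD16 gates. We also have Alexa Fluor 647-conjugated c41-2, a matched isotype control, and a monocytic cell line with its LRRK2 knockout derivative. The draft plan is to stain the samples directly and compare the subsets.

Before accepting that plan, I should ask whether there will be enough protein to see. That becomes a problem in wild-type mice, whose macrophages in culture contain only about a fifth as much as human ones. Their staining can overlap knockout background even with a good antibody, which is the reason to order Lrrk2 BAC transgenics for mouse work.

My vials came from people. Human monocytes carry enough endogenous LRRK2 for this stain, so I have no need of an overexpression system. I will follow the draft.

1. I will titrate the antibody on a spare vial and check specificity with the parental and knockout lines, after confirming by immunoblot that the parental line expresses the protein.

2. I will thaw donors in manageable batches, adding an aliquot of one reference sample each day to reveal drift.

3. Each sample gets viability dye, Fc block and surface antibodies, followed by fixation and permeabilization. I will then divide it between c41-2 and the isotype at the same concentration.

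4. With instrument settings held constant, I will gate live single monocytes and separate them by CD14 and CD16. Including HLA-DR and CD56 will help keep NK cells out of the CD16-positive gate.

5. For every subset, I will subtract its own control median from its LRRK2 median, since background can differ between subsets. An isotype only approximates nonspecific binding, which is why I also want the knockout check. The cell line's fluorescence cannot serve as the blank for primary cells.

6. I will compare the corrected values within each donor, treating the eighteen donors as paired observations.

If the first vial gives no shift, I will inspect the permeabilization and the conjugate, because these cells should be readily measurable. I can book the cytometer for the titration this week.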